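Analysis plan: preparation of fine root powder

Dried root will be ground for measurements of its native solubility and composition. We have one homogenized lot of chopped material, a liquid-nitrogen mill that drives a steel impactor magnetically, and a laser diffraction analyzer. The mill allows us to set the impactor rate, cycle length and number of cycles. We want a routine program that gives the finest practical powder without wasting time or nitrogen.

Most people would select the maximum rate and lengthen the run until the powder was fine enough. In this type of mill, however, size can fall and then rise as rate increases. The fastest setting can leave particles about twice as large as an intermediate one, and extra grinding may never close the gap. We will therefore settle the rate first.

1. Fix the vial type and load at those intended for routine use. Begin at 10 per second with four 3-minute cycles, 5 minutes of precooling and 1 minute of cooling between cycles.
2. Grind fresh loads at 8, 12 and 15 per second on the same schedule. Keep any further steps small near the best rate, since missing it by two can increase size by about half.
3. Rank the powders by surface-weighted mean diameter, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Check D90, the 90th-percentile diameter, for surviving coarse fragments.
4. At the best rate, compare four cycles of 1, 2, 3, 4 and 5 minutes each. Choose the shortest duration on the plateau.
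5. Confirm the chosen rate and its neighbors with independently milled loads. If size stalls at a high rate, lower the rate before adding cycles.

If trials prove impossible, we will use four 4-minute cycles at 10 per second. Roasting at 180 °C for 15 minutes can reduce size further, but we will omit it because it changes solubility and composition.

The evidence for these settings is limited to one material and mill. Incomplete impactor strokes at high rates and clumping during long runs are plausible but untested explanations. We will repeat the rate comparison whenever the material, load or vial changes, and will not apply these settings to ball or rotor mills.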